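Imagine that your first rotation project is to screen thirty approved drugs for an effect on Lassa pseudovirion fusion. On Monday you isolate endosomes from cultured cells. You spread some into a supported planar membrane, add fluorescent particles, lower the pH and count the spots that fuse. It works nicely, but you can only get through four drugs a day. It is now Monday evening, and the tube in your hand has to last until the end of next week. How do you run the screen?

Put that tube in the refrigerator, at 4 °C. I know your instinct is to aliquot it for the minus eighty. But thawed endosomes can make misshapen membranes that no longer support fusion, and here is what fools you: the particles still dock perfectly well. You could spend days blaming your acid buffer or celebrating thirty hits.

Refrigeration gives you up to two weeks, at the price of about a quarter of your fusion. That is a rough guide from limited evidence, so track your own stock. On the first day, and in every session afterward, make a membrane, check that it looks smooth and run a vehicle control. Divide fused particles by docked particles to get the efficiency.

Inhibition is then one minus the ratio of treated efficiency to that day's control efficiency. Why that day's? Because against Monday's number, a useless drug tested late could look 25% inhibitory. If the control slips by a quarter, count a third more particles. If it slips much further, isolate again.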